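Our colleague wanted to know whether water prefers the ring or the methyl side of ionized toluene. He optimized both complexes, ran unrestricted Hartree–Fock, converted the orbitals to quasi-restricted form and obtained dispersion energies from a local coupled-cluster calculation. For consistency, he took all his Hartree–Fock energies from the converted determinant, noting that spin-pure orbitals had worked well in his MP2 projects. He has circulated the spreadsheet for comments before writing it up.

The dispersion column can stay, but the Hartree–Fock column should be rebuilt. In HFLD, the approach he is using, the requirement for a restricted determinant applies to dispersion alone. For water bound to aromatic radical cations, unrestricted (UHF) reference energies generally land closer to CCSD(T) than quasi-restricted ones, by some tenths of a kcal/mol. That could matter for two competing sites. Spin polarization may be the reason, though this is unproven.

His MP2 experience does not justify the choice, since MP2 can favor the very reference that does worse here.

He should retrieve the original UHF energies and, for each site, calculate the complex minus both fragments with counterpoise correction. Adding his existing dispersion values completes the repair.

The spreadsheet also needs ⟨S²⟩ for both complexes and the bare cation. Only strong contamination, signalled by values roughly 0.2 or more above 0.75, would justify revisiting the quasi-restricted totals and adding restricted open-shell ones. Because these trends rest on few systems, he should confirm one complex with DLPNO-CCSD(T) before naming the preferred site.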